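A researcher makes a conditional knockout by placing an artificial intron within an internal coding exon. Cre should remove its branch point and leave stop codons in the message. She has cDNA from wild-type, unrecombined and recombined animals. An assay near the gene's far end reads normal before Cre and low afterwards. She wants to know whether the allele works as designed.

**What could her assay conceal?** The cassette's donor may join the next native exon, omitting the host exon's downstream portion. At affected loci, some transcripts do this before Cre and essentially all do afterwards. Distant primers still count them.

**What should she measure?** She should quantify that portion's junction with the following exon, relative to wild type. A value below the distant assay's supports skipping. Findings vary and the frequency is unknown, so each allele needs checking.

**Which insertion site is safer?** One where omitting that portion causes a frameshift is safer, because in-frame skipping could preserve function.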